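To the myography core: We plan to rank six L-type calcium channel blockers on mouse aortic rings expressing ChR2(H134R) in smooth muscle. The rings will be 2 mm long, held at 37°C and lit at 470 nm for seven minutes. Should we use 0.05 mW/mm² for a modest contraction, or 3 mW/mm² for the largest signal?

You will be disabling one component and recording only the end product. Whenever something else can deliver that product, the component looks less important than it is. Nematodes can still learn an odour with one participating neuron type silenced, probably because others cover for it.

In your rings, the cover apparently comes from ChR2, which under bright light seems to admit enough calcium to drive contraction itself. At 3 mW/mm², even complete L-type block removes only about 15% of the force, so all six compounds would look feeble. Separately, minutes of light above about 0.1 mW/mm² alkalinize the cells.

Take the dim option, and confirm the setting on your rig. Measure irradiance at the tissue, then record plateau tension from 0.01 to 7 mW/mm² with and without 1 µM nifedipine. Work below the highest intensity at which nifedipine removes about 95% of the contraction. Your 0.05 mW/mm² should qualify, giving roughly 30% of maximal force.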